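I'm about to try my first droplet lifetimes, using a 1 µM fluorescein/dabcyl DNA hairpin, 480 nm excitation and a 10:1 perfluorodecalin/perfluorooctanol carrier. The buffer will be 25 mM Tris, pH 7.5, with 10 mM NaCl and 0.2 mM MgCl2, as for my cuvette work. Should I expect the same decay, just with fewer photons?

You are carrying a recipe from a vessel where the walls hardly count into one where the boundary is always close. A variable that is harmless in bulk can become important there, because bulk measurements never tested its effect at that boundary.

For this hairpin and oil, that variable is salt. Expect a distorted decay at 10 mM NaCl, probably caused by the interface, even if your cuvette decays are indifferent to salt. Its size and direction have to be measured, and you could mistake it for a change in folding.

More salt brings the droplet decay back to the cuvette one, so make up your buffer with 150 mM NaCl and feed it to every aqueous inlet. Record both formats in that buffer and compare lifetimes and amplitudes. If they still differ, raise the salt in both until they converge.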